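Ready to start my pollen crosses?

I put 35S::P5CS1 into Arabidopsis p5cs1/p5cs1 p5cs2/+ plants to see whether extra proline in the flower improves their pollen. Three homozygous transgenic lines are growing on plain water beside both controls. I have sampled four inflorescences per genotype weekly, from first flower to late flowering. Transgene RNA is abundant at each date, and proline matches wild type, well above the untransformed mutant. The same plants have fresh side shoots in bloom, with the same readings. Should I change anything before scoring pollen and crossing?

Keep the watering as it is and make your crosses. The complication to consider with 35S-driven P5CS is that expression can fade around flowering, leaving floral proline at the mutant's level. In that case, watering with 100 mM NaCl twice weekly can restore it and make the test meaningful. Your measurements, however, come from inflorescences throughout flowering, including the shoots you will use, and both RNA and proline remain high. Salt has nothing to restore here and would only add another variable.

Count aberrant grains in each line alongside wild type and the untransformed mutant. Then pollinate emasculated wild-type flowers and genotype the offspring for p5cs2. Without rescue, expect nearly half the grains to be misshapen and almost no transmission. Full rescue means nearly all grains look normal and about half the offspring inherit the allele.

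If the pollen stays defective, remember that proline in a whole inflorescence need not reach the grains. Assay anthers and pollen separately if possible, and test a tapetum driver before generalizing to every surrounding tissue.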